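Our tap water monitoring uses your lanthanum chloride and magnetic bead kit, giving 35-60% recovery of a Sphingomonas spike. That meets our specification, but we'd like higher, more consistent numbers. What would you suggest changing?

I'd look first at floc collection, since fine, loose floc is easily lost with the supernatant. Your 35-60% is respectable for a whole process, so expect modest gains. Try doubling the settling or magnet time, leaving a little more liquid behind, and rinsing the bottle walls into the concentrate.

Next is variable capture by the floc, because lanthanum seems to need ample alkalinity and tap water shifts from day to day. Record pH and alkalinity, and unless the kit already supplies it, compare 0, 10 and 20 mM sodium bicarbonate (20 mM is 1.68 g/L), added before the lanthanum. Adjusting pH alone is unlikely to help. The gain depends on the species and may differ with beads, so test it in fresh tap water, as autoclaved water can overstate capture. Mix briskly for a minute, then gently for 15-20 minutes.

If your readout is qPCR, incomplete floc dissolution can also cost you, as leftover lanthanum binds DNA. Extend the release step until only beads remain, and check inhibition with a 1:10 dilution. If you plate, keep any EDTA exposure short.

To locate the loss, spike triplicates into the starting water and into the finished concentrate, and compare both with the spike measured directly. Filter and assay the supernatant too. Cells there point to formation or collection, while a low concentrate spike points downstream.

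Quench chlorine before spiking and use one well-dispersed batch, since Sphingomonas clumps and can create much of the scatter itself. If nothing helps, compare with 0.2 µm filtration, and revalidate any change before routine use.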